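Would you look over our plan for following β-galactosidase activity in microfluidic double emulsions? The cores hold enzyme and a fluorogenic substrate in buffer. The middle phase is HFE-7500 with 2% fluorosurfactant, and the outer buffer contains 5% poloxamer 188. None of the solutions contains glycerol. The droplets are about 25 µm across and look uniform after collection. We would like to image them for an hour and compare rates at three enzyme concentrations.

Go ahead with your current formulation. Using 5% poloxamer without glycerol can be a problem when a lipid-bearing octanol shell peels away to leave a bilayer vesicle. Those vesicles may rupture, although experience differs widely among labs, so one checks a small batch and tries 0.1% w/v if they do.

Your shell is fluorinated oil, which stays around the core throughout the assay. There is no octanol separation and no bilayer forming, so this gives you no reason to reduce the surfactant.

1. Match inner and outer osmolarity so that core volumes stay constant.

2. Run the usual control containing only fluorescent product for the full hour. This checks retention and bleaching in your own hands.

3. Prepare an enzyme-free blank and the three enzyme concentrations, recording when each met the substrate.

4. Image at fixed temperature and exposure, selecting single-core droplets of similar size.

5. Convert intensity to concentration with product standards, subtract the blank, and fit the early linear portion. Compare those slopes across independent preparations.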